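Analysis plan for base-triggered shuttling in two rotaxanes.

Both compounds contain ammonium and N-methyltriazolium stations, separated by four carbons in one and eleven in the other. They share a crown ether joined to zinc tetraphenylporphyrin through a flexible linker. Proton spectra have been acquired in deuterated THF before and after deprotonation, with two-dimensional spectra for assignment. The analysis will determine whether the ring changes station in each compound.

We will expect both N–CH₃ signals to move downfield by roughly 0.6 ppm. Requiring the upfield change of undecorated shuttles would wrongly reject working switches. With either spacer, the dication probably folds its porphyrin against the empty triazolium, and shuttling removes that shielding.

Switching will be scored from the triazolium C–H (about +1.5 ppm), its adjacent CH₂ (+0.7 ppm) and the ammonium's flanking CH₂ groups (−1.2 ppm). Because the mechanism is inferred largely from computation, we will check that a porphyrin-free control gives an upfield methyl shift.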